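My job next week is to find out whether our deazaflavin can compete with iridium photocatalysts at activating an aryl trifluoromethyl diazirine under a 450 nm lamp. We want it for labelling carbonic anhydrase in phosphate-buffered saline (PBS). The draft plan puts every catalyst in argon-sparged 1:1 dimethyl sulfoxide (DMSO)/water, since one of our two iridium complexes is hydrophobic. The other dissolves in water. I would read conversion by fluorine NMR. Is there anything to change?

I should run the comparison in PBS, against the water-soluble iridium complex. Half DMSO holds one deazaflavin just short of complete diazirine conversion at 15 minutes, when about 5 suffice in buffer. Ours need not be identical, but I won't risk dismissing it over a solvent we will never label in.

I'll dilute the stocks to about 100 µM diazirine and 10 µM catalyst, leaving 2% DMSO, which still permits that deazaflavin's full conversion. Then I'll sparge with argon and rank on 1, 2, 5 and 15 minute readings against dark controls.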